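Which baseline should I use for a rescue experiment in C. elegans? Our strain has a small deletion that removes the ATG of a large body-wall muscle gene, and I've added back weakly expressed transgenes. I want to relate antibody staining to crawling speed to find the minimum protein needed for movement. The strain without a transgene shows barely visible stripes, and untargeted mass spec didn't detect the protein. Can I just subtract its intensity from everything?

Not yet, because those stripes could be the protein. Removing an ATG can leave up to something like 10% of normal expression, probably from a later in-frame start. This can happen even when many out-of-frame ATGs come first and untargeted mass spec sees nothing. Subtracting real signal would make the amount needed for movement look too small, especially with weak transgenes. The number comes from one mammalian protein, so don't apply it to worms as a correction.

The baseline you need is an independent deletion of the entire gene. Verify the locus and show by qRT-PCR that no transcript remains. Then fix and stain deletion, ATG-mutant and wild-type worms together. Inspect overexposed muscle for stripes that occur in the ATG mutant but not in the deletion.

Using unsaturated mean intensities, calculate (sample − deletion)/(wild type − deletion) for the mutant, and likewise for each rescue line stained in that batch. If mutant and deletion are indistinguishable over replicates, your original subtraction is fine. Without a deletion, subtract a control lacking primary antibody and state that the starting strain may retain protein.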